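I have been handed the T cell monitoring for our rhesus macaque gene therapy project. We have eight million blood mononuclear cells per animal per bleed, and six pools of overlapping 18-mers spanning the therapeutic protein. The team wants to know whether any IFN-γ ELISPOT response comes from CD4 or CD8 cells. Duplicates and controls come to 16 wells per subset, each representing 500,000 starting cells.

Two depletions would need 16 million cells, because I would throw away whatever stuck to the beads. But human CD8 cells respond about as well on beads, without added presenting cells, as in a CD4-depleted preparation. If macaque cells do too, eight million is enough.

I will use macaque-reactive anti-CD8 beads, five to ten per expected CD8 cell, rocking for 20 minutes at 4°C. The captured cells, washed twice, become my CD8 assay. The rest, after a second magnet pass, become my CD4 assay. Each goes into 1.6 ml of medium, at 100 µl per well for 24 hours.

Could I capture CD4 cells instead? No, that risks leaving only a third of their spots. Sharing the CD8 peptide dose risks a similar loss, so I will use 3.3 µg/ml per peptide for CD8 and 0.33 for CD4.

All this rests on limited human evidence. First I need to confirm over 95% CD8 depletion, titrate both fractions, and compare captured cells with CD4-depleted cells from equal starting numbers in responding animals.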